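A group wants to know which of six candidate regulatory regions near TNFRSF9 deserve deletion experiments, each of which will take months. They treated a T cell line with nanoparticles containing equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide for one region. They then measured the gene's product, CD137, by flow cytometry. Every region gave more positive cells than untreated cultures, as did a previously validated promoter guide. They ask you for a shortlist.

Question 1. Which regions do these data justify deleting?

The data do not yet justify any. A shortlist assumes that each signal depends on where the guide binds, but MPH in excess can activate a promoter with no targeting guide. An irrelevant region or inactive guide could therefore score as a hit. Untreated cultures cannot expose this, and neither strong staining nor good viability rules it out. Relative to guide, the group used 160 times the recommended starting amount of MPH, so even a fivefold cut would leave a large surplus.

Question 2. What experiment must come first?

They must set the MPH dose independently of the other components.

1. Begin with dCas9-VP64, MPH and guide at a mass ratio of 0.8 : 0.00625 : 1, roughly 80 ng, 0.6 ng and 100 ng for 100,000 cells.
2. Encapsulate the RNAs individually. Keep the other two fixed while taking MPH from about 100 ng down to 0.1 ng, and include zero.
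3. Test the validated promoter guide and a scrambled MS2-loop guide at all doses, with untreated cells alongside.
4. Compute specific activation as targeting percent positive minus scrambled percent positive. Adopt the lowest dose that brings this near its peak and leaves scrambled near untreated.
5. Co-encapsulate at that ratio, vary the total dose and recheck scrambled. If background climbs, lower MPH first and test it alone to trace the cause.

Question 3. How should the shortlist then be made?

They should retest all six regions under the chosen conditions and favour those that reproducibly exceed the matched scrambled control. Modest differences may be real, while a negative result may only reflect a poor guide. The starting ratio rests on narrow evidence from NF-κB-responsive promoters, so their own titration takes priority. They should repeat it if they change the gene, cells or particle formulation.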